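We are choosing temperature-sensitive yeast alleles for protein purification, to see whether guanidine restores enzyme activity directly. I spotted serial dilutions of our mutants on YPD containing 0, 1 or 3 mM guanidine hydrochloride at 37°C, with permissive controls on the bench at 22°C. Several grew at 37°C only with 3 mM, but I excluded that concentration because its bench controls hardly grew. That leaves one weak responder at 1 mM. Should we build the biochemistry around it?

The controls that made you exclude 3 mM were grown at 22°C. At that temperature, this dose can suppress even wild-type colonies, particularly in dilute spots, while remaining nearly harmless at 30°C and usable at 37°C. Your filter may have removed your best candidates.

Restore those alleles and repeat the spotting with wild type on every plate, using 0, 0.5, 1, 2 and 3 mM. Incubate sets at 37°C, at 22°C and at the warmest permissive temperature. Also grow wild type at 30°C to check the batch. The cold effect is documented only qualitatively in a few strains, so these plates will show how your background behaves.

Judge rescue by comparing each mutant with and without drug at 37°C. For permissive controls, divide growth with drug by growth without and compare with wild type at the same temperature, using a lower dose if wild type barely grows. Poor bench growth does not demonstrate a need for Hsp104.

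Purify the variants with the strongest reproducible rescue at 37°C, including those requiring 3 mM.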